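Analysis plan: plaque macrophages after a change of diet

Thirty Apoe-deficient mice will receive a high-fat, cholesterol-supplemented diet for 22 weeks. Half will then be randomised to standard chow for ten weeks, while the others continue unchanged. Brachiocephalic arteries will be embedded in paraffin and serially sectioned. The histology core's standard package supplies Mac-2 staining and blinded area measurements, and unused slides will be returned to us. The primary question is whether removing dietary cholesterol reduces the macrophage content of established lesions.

The core's marker, Mac-2 (galectin-3), is itself likely to respond to the diet switch. It can miss most macrophages in advanced plaques, and it labels a larger share after cholesterol withdrawal. A true reduction could thus appear as no change or an increase, despite blinding.

1. The primary outcome will be CD68-positive area as a percentage of plaque area.
2. Four sections per mouse will be co-stained for CD68, galectin-3 and nuclei, with cells counted throughout the plaque.
3. The fraction f, defined as double-positive cells over all CD68-positive cells, will be compared between arms as a separate phenotypic outcome.
4. The chow-to-control macrophage ratio should approximate the Mac-2 ratio multiplied by f(control)/f(chow). Because areas and counts differ, this will serve only as a consistency check. We will use our own f values, since published estimates rest on small groups.
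5. Overlap of CD68 with smooth muscle actin will be recorded, without assigning cell origin.

Any conclusion about stability will also require collagen, smooth muscle and necrotic core measurements.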